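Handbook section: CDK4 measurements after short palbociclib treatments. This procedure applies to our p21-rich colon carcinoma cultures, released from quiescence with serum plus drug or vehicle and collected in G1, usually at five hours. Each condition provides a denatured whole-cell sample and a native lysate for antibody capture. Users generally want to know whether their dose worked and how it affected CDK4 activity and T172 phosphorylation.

These measurements come from whichever complexes an antibody captures, after washes that should remove palbociclib. Although most untreated cyclin D-CDK4 carries p21, treatment apparently leaves the active kinase p21-free. A cyclin pull-down alone can therefore make an effective dose look useless.

1. Titrate the dose on phospho-T826 pRb divided by total pRb in whole lysates, because this records inhibition inside cells.
2. Divide each native lysate among cyclin D1, cyclin D3 and p21 antibodies, because none predicts the others' result. Expect activity and T172 phosphorylation to persist with the cyclins and fall with p21.
3. Calculate activity per recovered CDK4, and the most acidic two-dimensional gel spot over total CDK4. Record CDK4, cyclin and p21 recovery, since normalization conceals redistribution.
4. Keep a dose that lowers cellular phospho-pRb. The p21 decrease is only supportive, as CDK2 or CDK7 inhibition also causes it.
5. Include roscovitine throughout stimulation to show that you can detect lost cyclin-bound phosphorylation.

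Support is limited to qualitative blots in one line, so recheck the pattern for other cells, inhibitors or longer exposures.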